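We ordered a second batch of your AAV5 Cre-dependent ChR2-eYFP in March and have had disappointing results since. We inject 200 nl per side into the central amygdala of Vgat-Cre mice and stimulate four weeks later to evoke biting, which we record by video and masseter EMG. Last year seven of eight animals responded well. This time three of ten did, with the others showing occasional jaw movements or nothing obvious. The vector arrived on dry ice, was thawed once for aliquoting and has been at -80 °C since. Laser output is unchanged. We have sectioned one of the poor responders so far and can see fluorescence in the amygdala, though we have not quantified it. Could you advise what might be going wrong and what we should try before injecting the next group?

The likeliest problem is that too few central amygdala neurons express enough ChR2 beneath the fibers. A lower effective titer in the new batch is the first suspect given the timing, closely followed by a shift in injection or fiber placement. Your storage sounds fine, and visible fluorescence is compatible with either explanation.

1. Compare the lot numbers, titers and titration methods on both certificates of analysis, along with any dilution you made. Equal genome titers do not guarantee equal potency.
2. Measure power at the patch cord tip, because a worn cord loses light despite unchanged laser output. Retest the remaining poor responders at six weeks or later, using a short series such as 5, 10 and 15 mW. Recovery suggests marginal expression or illumination. Keep food restriction and available bite targets the same as last year.
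3. Section good and poor responders, and image native eYFP at identical settings, alongside last year's tissue if it is well preserved. Well-centered but sparse expression points to the vector or incomplete delivery. Bright expression that is displaced or unilateral points to targeting or a clogged pipette. Fiber tips should sit roughly 200 to 400 µm above the target.
4. Before the next cohort, inject three or four Vgat-Cre mice with the old lot on one side and the new on the other, then compare expression at four weeks. If no old stock remains, compare 200 and 300 nl of the new lot.

If the new lot is weaker, reduce any dilution first, since larger volumes risk recruiting GABAergic neurons in the neighboring striatum and intercalated clusters. If placement is off, recheck skull leveling and coordinates with dye. For either pilot, use a fresh aliquot and watch the meniscus to confirm delivery.

Should expression remain poor with accurate injections, please send us the lot numbers and images so we can investigate the batch and discuss replacement.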